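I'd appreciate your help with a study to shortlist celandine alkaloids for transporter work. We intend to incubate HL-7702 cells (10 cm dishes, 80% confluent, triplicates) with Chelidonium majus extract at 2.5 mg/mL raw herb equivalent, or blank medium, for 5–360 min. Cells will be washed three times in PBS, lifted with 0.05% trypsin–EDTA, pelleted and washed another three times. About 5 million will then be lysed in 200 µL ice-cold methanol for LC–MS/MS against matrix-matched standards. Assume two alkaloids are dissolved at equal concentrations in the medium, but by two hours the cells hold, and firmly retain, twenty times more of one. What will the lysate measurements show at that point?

It helps to put rough sizes on the compartments. Five million cells occupy about 10 µL, against perhaps 10 mL of medium. If each alkaloid were at an illustrative 1 µg/mL, one that merely equilibrated would contribute 10 ng, and one concentrated twentyfold would contribute 200 ng. That gives about 50 and 1,000 ng/mL in the lysate, both readily measurable, while barely depleting the 10 µg of each supplied.

Leftover medium would add equally to both and compress the ratio. In this example, you would need about 10 µL of undiluted medium to halve it. Even if 200 µL remained on the dish and each wash diluted it only tenfold, six washes would leave the equivalent of less than a nanolitre. Carryover is therefore negligible.

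Trypsinisation and repeated spins take perhaps half an hour, long enough for a freely exchanging alkaloid to leak out. However, you specify firm retention, so that should not distort this pair, although it could matter for other extract constituents.

Recovery and response could also differ. Matrix-matched standards account for ionisation differences within their calibrated range, but standards added after extraction do not correct for material left in the pellet. A roughly twentyfold volume of methanol should disrupt membranes and release most noncovalently held alkaloid. Even recoveries of 70% and 90% would leave a ratio of about 16 or 26, which would not change your shortlist.

At two hours, the lysates should show roughly twenty times more of the strongly accumulated alkaloid. Quantify each against its own curve, dilute any samples above its range, and normalise to cell count. That is a sound basis for shortlisting it, with the later transporter work distinguishing carrier-mediated uptake from binding or organelle trapping.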